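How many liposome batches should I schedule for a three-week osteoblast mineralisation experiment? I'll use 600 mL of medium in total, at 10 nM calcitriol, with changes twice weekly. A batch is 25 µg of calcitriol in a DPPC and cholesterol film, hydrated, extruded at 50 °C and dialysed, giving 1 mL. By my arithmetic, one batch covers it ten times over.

Your margin assumes that everything added to the carrier is still there after purification. Cargo that fits badly into a carrier gets removed along the way, often without any visible sign.

You start with 60 nmol and need 6, so retention below 10% would leave you short. Dosing by your arithmetic, you'd never notice, and might decide that the osteoblasts respond weakly.

DPPC is saturated, like its longer relative DSPC, and DSPC–cholesterol liposomes of either charge keep just 2% or so of film-loaded calcitriol, probably through exclusion from the packed chains. DPPC may differ, but that figure would mean five batches. Unsaturated DOPC keeps about 60% at similar size and zeta potential, so one should supply enough.

Switch to DOPC unless you need rigidity, and measure a dialysed pilot by reversed-phase chromatography before fixing the calendar. Divide 6 nmol by its yield to get your batch count, and reassay stored stock as you go.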